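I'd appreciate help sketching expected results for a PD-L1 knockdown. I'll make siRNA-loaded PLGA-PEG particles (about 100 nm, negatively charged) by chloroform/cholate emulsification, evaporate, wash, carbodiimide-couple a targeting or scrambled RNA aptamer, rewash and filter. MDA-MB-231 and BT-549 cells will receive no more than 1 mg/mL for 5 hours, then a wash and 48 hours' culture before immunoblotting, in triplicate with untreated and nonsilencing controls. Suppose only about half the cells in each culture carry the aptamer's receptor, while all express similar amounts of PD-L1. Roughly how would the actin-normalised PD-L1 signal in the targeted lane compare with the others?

The aptamer increases uptake only in cells bearing its receptor, while negatively charged, PEG-coated particles enter other cells inefficiently. An immunoblot pools both populations, so the receptor-negative half keeps contributing nearly all its PD-L1. Even perfect silencing confined to the positive half would leave 50% of the signal.

Toxicity from the particles or aptamer could distort this if it killed many cells, but washed PLGA-PEG at up to 1 mg/mL for five hours is generally well tolerated, and your nonsilencing particles share that exposure. It should not change the prediction.

Assuming roughly 70–90% knockdown in receptor-positive cells, sketch the targeted lane at about 0.55–0.65 in both lines, with untreated cells set to 1. Put the nonsilencing lane near 1 and the scrambled-aptamer lane at roughly 0.85–1, allowing for some nonspecific uptake, which would also lower the targeted lane slightly. Actin should be similar throughout. A band a little over half as strong as the control would thus represent very good silencing in the cells you can target.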